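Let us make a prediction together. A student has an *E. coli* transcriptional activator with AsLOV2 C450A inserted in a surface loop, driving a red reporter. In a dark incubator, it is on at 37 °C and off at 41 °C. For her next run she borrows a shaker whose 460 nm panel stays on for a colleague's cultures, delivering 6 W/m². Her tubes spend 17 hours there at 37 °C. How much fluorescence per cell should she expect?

The standard argument says that without cysteine 450 there is no photoadduct, so she should get full output. Its flaw is assuming that the adduct is the only route to the lit state. Given hours of blue light, this mutant can switch anyway, even in a well-shaken tube. Flavin photoreduction is the likely reason, though that is unconfirmed in these hybrids.

So multiply irradiance by time. Six watts per square metre for 61,200 seconds gives about 370 kJ/m². We do not know the threshold, but an overnight exposure of that size is sufficient. Predict that her activator will be off. How far off? Heat and light both inactivate it, so borrow a first estimate from the thermal response, roughly tenfold or more.

To check, she should grow wrapped and unwrapped tubes together, confirm that their temperatures match, and divide the dark fluorescence per OD by the lit value. An insert-free activator should stay bright in both. Her temperature experiments belong in darkness, because light would suppress the 37 °C culture and hide the thermal switch.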